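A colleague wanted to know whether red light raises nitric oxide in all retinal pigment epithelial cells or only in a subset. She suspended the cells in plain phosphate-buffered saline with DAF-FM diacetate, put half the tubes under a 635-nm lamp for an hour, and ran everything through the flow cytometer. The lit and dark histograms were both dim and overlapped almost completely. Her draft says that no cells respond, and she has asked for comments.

Repeat the exposure with 8 mM sodium pyruvate in the saline, alongside plain saline, giving each its own dark tubes. The fuel available during illumination can decide whether a response appears and which way it goes, whatever instrument reads it. Expect a modest rise with pyruvate, a dim, unchanged signal without fuel, and possibly a fall with succinate, so do not substitute freely. Your overlapping histograms may simply reflect unfed cells. The evidence covers only one line, wavelength and probe, so let this repeat decide the conclusion.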